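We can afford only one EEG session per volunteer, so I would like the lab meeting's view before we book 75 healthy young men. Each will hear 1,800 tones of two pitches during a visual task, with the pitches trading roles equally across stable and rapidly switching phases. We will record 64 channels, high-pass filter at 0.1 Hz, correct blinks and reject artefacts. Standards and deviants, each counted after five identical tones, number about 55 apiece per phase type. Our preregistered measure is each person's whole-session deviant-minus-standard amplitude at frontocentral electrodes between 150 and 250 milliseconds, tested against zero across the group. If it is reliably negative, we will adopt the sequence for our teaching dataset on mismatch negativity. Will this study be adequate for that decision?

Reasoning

The number that first invites a check is 55 trials per condition, which is modest for mismatch negativity. Your measure pools both phase types, however, giving about 110 standards and 110 deviants, or perhaps 90 each after rejection. If single-trial noise in your window were 10 microvolts, each person's difference would have an error of about 1.5 microvolts. Allow another microvolt of true variation between people, and the standard error across 75 volunteers is about 0.2. Even a one-microvolt negativity would then sit nearly five standard errors from zero. Individual estimates will be noisy, but your decision rests on the group mean.

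Could something else produce that negativity? Different pitches evoke different responses, but yours trade roles equally, so that cancels in the subtraction. Counting both standards and deviants after five identical tones also matches the length of the preceding run. Neurons adapted to the repeated pitch will respond less than those receiving a fresh one, and that contributes to the difference. It would matter if you were claiming to isolate prediction error, but it is part of the conventional deviant-minus-standard response you want to teach.

Rapid switching might weaken the response and dilute the session average. Still, five repetitions are ordinarily enough to establish a regularity, so you would expect a smaller negativity in those phases rather than a reversal. Even if a two-microvolt response in stable phases disappeared entirely during switching, the average would be the one microvolt you can already detect comfortably.

Little should be lost in recording and processing, either. A 0.1 Hz high-pass filter preserves a component this fast, your electrodes and window cover its usual maximum, and the visual task limits the attention-related responses that could overlap it.

Yes, the study is adequate for this decision, and I am confident that one session per person will reveal a group mismatch negativity of ordinary size if the sequence evokes one. Go ahead and book the volunteers as planned.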